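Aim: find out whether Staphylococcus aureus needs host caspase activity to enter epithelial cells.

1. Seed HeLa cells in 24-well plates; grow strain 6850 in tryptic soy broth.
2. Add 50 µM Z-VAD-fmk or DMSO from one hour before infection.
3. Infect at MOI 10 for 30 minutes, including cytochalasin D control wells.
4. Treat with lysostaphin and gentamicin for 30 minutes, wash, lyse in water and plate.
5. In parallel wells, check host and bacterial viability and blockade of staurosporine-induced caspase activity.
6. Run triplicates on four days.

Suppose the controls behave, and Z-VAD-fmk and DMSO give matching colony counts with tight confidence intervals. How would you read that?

Matching counts tell us that equal numbers of live bacteria were protected from the antibacterial treatment, so we need to ask whether unequal entry could have produced that result.

One possibility is that Z-VAD-fmk reduces entry but also keeps infected cells alive, while DMSO wells lose bacteria as dying cells detach or admit gentamicin. Strain 6850 is cytotoxic, so this deserves a look. However, we finish about an hour after infection, whereas phagosomal escape, substantial replication and host death generally take longer. Host viability also checks out, and the two effects would have to cancel closely on four separate days. That seems unlikely.

Could surface-bound survivors be swamping the signal in both arms? Lysostaphin with gentamicin should kill them efficiently, and the drop with cytochalasin D shows that our counts mostly reflect actin-dependent uptake. The bacterial viability check argues against direct drug toxicity, and we have little reason to expect water lysis to recover bacteria differently between arms. Thirty minutes at MOI 10 is also a modest exposure, so a ceiling hiding a large defect is improbable.

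Then there is whether the inhibitor worked. Staurosporine is a different stimulus from infection, but blocking its effect shows that the drug enters these cells and inhibits caspases under a strong challenge. Z-VAD-fmk does not inhibit every caspase equally, although 50 µM with an hour's pretreatment should give broad coverage. Its effects on other proteases would trouble us much more if the counts had changed.

I would accept the result as it stands, with fairly high confidence: entry of strain 6850 into HeLa cells under these conditions does not appreciably require Z-VAD-sensitive caspase activity. The risk of a hidden entry defect is low, and that reading needs no additional experiment.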